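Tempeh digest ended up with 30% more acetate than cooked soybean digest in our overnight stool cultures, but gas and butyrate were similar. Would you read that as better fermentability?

Not yet. Extra acetate without extra gas or butyrate makes me suspect that some of it arrived with the tempeh. I would consider these explanations, in this order:

1. The tempeh brought acids with it. The beans are often acidified with vinegar or a microbial soak, and stool bacteria can also turn carried-over lactate into acetate. Measure both acids in the digests, and subtract each bottle's starting acetate as well as the change in the blank. If they are substantial, dialyze both digests identically next time, but still sample every bottle immediately after inoculation. Some acid may remain even after thorough dialysis, and a blank cannot correct for what came with the food.

2. The tempeh really did ferment faster. The mold partly breaks down cell walls and protein, and some routes to acetate, including the bifidobacterial one, make no gas. A single overnight reading cannot separate a head start from more complete fermentation, so sample at 0, 4, 8, 24 and 48 hours and see whether the soybean catches up.

3. The bottles received different amounts or kinds of substrate. The foods can differ in moisture and in how much survives digestion. Load equal dry weights of residue, typically 10 g/L, and record the digestion yield so you can also report results per gram of food. Higher ammonia, isobutyrate and isovalerate would suggest that the extra acetate came partly from protein.

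The quickest check is to run your time-zero samples, or leftover digest diluted in medium as it was for the cultures. Compare the acetate gap in mM with the final one. If they match, carryover explains your result. If you kept neither, a repeat digest of each food will give a rough estimate. A water extract could miss acids released during digestion.

I would call tempeh more fermentable if its net total SCFA production stays higher across at least three donors, ideally with greater carbohydrate disappearance. Check the final pH too, since a drop below about 5.5 can slow fermentation and mask differences. For now, report that the tempeh cultures had a higher final acetate concentration, with similar gas and butyrate, and that you cannot yet separate production from carryover.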